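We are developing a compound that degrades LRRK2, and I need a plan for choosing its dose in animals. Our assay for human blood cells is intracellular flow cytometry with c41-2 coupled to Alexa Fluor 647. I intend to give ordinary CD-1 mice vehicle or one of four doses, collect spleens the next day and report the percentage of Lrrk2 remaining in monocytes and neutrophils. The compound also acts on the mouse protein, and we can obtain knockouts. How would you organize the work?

The choice of mouse matters more here than the choice of doses. This conjugate detects mouse Lrrk2, but normal spleen cells contain too little to raise their fluorescence above that of knockouts. With no specific signal in the vehicle group, even complete degradation would leave the histogram where it was, and you could discard an effective compound.

1. Before dosing, obtain two or three wild types, the same number of knockouts, and spleen cells from WT-Lrrk2 BAC mice (JAX 012466). These transgenics make extra unmutated mouse Lrrk2, reaching about human levels in cultured macrophages.

2. Process everything together and titrate the antibody on live CD45-positive, CD11b-positive cells. Then check the monocyte and neutrophil gates separately.

3. Expect the BAC myeloid cells alone to separate from knockouts. That result shows that the stain works and the native protein is below its reach. If the BAC cells fail too, sort out the reagents first. A brighter detection system could conceivably rescue the wild types, but make it demonstrate that against knockouts before you dose any.

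4. Randomize BAC mice to vehicle and the four doses. Include knockouts of matching genetic background in every staining run.

5. For each population that gives a clear signal, calculate:

Percentage remaining = 100 × (treated median − knockout median) / (vehicle median − knockout median).

Use the same population and run for all three terms. Without the subtraction, background would masquerade as protein that resisted degradation.

6. Present the curve as degradation of overexpressed Lrrk2. The dose that clears an enlarged pool need not equal the dose that clears the native one.

7. To examine native protein, try immunoblotting with N241/34. It detects Lrrk2 in cultured wild-type macrophages, so check it on untreated wild-type and knockout spleen preparations before using it on dosed animals.

Run the flow dose series in BAC mice, and save a small wild-type group for blotting at the dose you select.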